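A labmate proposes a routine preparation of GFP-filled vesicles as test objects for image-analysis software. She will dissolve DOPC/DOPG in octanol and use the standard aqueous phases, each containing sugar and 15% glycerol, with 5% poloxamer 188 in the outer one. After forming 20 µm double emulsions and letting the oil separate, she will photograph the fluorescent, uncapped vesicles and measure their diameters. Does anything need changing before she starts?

Nothing needs changing. Wholesale bursting during oil separation at 5% poloxamer is a concern when glycerol is absent, and even then laboratories report different outcomes and need to check their own batches. Her solutions contain glycerol, where this surfactant level works. She is also selecting vesicles that retain GFP and have no cap, so her photographs will provide the normal yield check. There is no reason to add a low-surfactant comparison. She should proceed at 5% and collect her images.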